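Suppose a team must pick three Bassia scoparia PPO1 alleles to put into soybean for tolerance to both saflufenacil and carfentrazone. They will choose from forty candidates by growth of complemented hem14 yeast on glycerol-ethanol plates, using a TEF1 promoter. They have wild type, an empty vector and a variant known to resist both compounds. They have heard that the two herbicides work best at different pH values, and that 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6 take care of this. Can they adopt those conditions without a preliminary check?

**1. Can the team skip the check?**

No, although those are the right conditions to start from. In yeast expressing this enzyme, saflufenacil inhibits more strongly at pH 3 and carfentrazone at pH 6. The quoted recipes stop nearly all wild-type growth and spare resistant variants when the ADH1 promoter drives expression in one particular yeast background. With TEF1, the team should expect the same pH preferences but confirm them, and the dose needed could shift. Plates that let wild type grow could send a sensitive allele into months of soybean work.

**2. How should they establish their conditions?**

They should pour glycerol-ethanol agar at both pH 3 and pH 6, with each herbicide mixed in at 0, 5, 20, 100 and 500 µM. A 100 mM DMSO stock gives 100 µM at 1 mL per liter and 500 µM at 5 mL per liter, so every plate should be brought to 0.5% DMSO. Each plate receives wild type, the known resistant variant and the empty-vector strain.

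Without herbicide, only the two complemented strains should grow, which shows that growth depends on the plant enzyme. The team then selects, for each herbicide, the pH and lowest dose at which wild type stops and the resistant variant grows. The quoted doses are about 600 and 200 times the respective enzyme IC50s, so there could be room to come down, especially with carfentrazone.

**3. Which alleles should go into soybean?**

All forty should be spotted under the selected conditions, with wild type on every plate and herbicide-free plates alongside. A plate on which wild type grows gives no evidence of resistance. If no condition suppresses wild type for one compound, that compound needs an enzyme or whole-plant assay. The team should advance the three alleles that best withstand both herbicides in assays where wild type is clearly inhibited.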